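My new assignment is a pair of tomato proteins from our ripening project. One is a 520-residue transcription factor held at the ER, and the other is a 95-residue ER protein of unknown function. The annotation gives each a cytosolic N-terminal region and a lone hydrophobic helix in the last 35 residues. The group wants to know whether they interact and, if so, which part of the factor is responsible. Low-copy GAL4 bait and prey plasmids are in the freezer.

The choice that matters most is to leave the tail anchors on. Soluble fragments look safer for a nuclear readout, but the anchor region may supply the binding surface or align the partners, and without it I could lose the whole signal. Intact ER proteins of this type can still give selective reporter activation.

1. I'll confirm the topologies, then amplify both genes through their own stop codons, keeping helix and tail. Only a cleavable signal peptide would come off.
2. I'll put GAL4 domains on the N-termini, making each protein as bait and as prey. These four plasmids are my primary experiment.
3. With one extra reverse primer per gene, I'll build four counterparts ending just ahead of the helix, as a comparison and a fallback.
4. In each orientation I'll pair both intact, factor truncated, partner truncated and both truncated. All eight pairings get scored on histidine and the stricter adenine selection, and I'll blot for expression.
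5. I'll include empty vectors, especially since the factor may self-activate as bait. An unrelated ER tail-anchored protein will reveal indiscriminate helix association, and a close relative of the partner will probe selectivity.
6. For mapping, I'll shorten the factor from its N-terminus and retain the anchor. Every fragment gets the controls again, since fragments can acquire new partners.

If only anchored pairs grow, with negative controls and expressed deletions, the signal requires the anchor region. I can't claim helix contact, because deletion also relocates the protein. Growth of the doubly truncated pair means the cytosolic parts suffice. Growth with the unrelated protein suggests stickiness. No growth leaves the question open, and I'd move to split-ubiquitin.

Positives go into leaves for co-localization and reciprocal co-immunoprecipitation, N-terminally tagged, with and without anchors. Support for this design comes largely from one transcription factor family, so my own deletion comparison has to settle whether it holds here.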